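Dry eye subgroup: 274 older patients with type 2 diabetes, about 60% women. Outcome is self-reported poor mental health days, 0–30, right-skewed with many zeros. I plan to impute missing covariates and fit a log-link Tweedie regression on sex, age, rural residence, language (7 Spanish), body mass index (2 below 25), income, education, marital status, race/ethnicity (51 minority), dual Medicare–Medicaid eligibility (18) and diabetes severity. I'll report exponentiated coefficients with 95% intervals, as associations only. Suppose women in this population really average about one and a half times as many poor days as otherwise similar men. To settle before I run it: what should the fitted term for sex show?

Let's start with what the sex term responds to. With a log link, its exponent is the ratio of mean reported days in women to that in otherwise similar men, zeros included. Tweedie regression accommodates the zeros and skew, and the ratio rests on roughly 164 women and 110 men.

Could a few unusual patients create or hide that signal? The two with body mass index below 25 could give a wild coefficient, or one that fails to converge if both report zero, and the seven Spanish speakers will be poorly estimated too. But those terms mostly absorb their own patients, leaving the sex comparison to everyone else. The outcome also stops at 30. If men average three days, their total is about 330, so one extra man reporting 30 shifts the ratio by roughly 8%. We would need five or six such men to erase it, or fewer with very influential covariates, so outliers are unlikely to dominate.

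What would we see with no sex difference? If the standard deviation is roughly 1.5 to 2 times the mean, the standard error of the log ratio is about 0.2 to 0.25. Null estimates would then usually fall between 0.6 and 1.6, so our signal sits near the edge of the noise.

We should therefore expect a coefficient near 0.41 for women versus men, exponentiating to about 1.5, or 0.67 with women as the reference. A rough 95% interval is 0.95 to 2.4. The plan estimates the right quantity, though an interval that includes 1 would be unsurprising.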